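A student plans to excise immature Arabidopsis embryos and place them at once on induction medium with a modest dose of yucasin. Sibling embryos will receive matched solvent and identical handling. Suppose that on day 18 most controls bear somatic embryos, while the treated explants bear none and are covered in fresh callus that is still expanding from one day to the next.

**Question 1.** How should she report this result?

She should report that yucasin reduced somatic embryo formation under her conditions. The matched controls show that the batch could respond, and the treated tissue grew without producing embryos.

**Question 2.** When would a zero on yucasin be misleading, and what rules that out here?

It misleads when the explants have died, since dead tissue cannot form embryos whatever pathways are required. That is a known outcome for bent-cotyledon Columbia embryos placed on B5 with yucasin immediately after excision, so a zero with no information on survival is inconclusive. Her explants, however, are still adding callus on the day of scoring. They are alive, and death cannot account for the missing embryos.

**Question 3.** Must she repeat the work with a drug-free first day?

No. The purpose of that day is to keep explants alive long enough to assay, and hers tolerate this dose without it. She should record their growth beside the embryo counts and continue treating from excision.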